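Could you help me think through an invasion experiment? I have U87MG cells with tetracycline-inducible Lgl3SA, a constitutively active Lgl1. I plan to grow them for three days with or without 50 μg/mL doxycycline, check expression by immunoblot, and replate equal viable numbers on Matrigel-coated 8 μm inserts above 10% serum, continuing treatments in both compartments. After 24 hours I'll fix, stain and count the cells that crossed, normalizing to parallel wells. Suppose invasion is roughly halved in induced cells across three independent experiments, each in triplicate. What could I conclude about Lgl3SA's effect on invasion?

The induced cells differ from their controls in two ways: they express Lgl3SA, and they have spent four days in doxycycline. At 50 μg/mL, roughly 100 μM, the dose is 25 to 500 times the usual inducing range of 0.1–2 μg/mL. At this level doxycycline can reduce matrix metalloproteinase expression and activity, which cells use to cross Matrigel, and it inhibits mitochondrial translation. It also remains in both compartments throughout the assay. These effects could plausibly halve invasion by themselves.

Plating equal viable numbers and normalizing to parallel wells should largely correct for growth and death. Neither corrects for living cells that digest matrix or move less effectively. The immunoblot confirms induction, but every replicate carries the same drug confound.

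The result would therefore show that doxycycline treatment plus Lgl3SA induction reduces invasion, without establishing how much, if any, is due to Lgl3SA. The drug probably contributes. To separate them, titrate to the lowest dose that induces adequately, and test matched cells carrying the tetracycline regulator and an empty vector, with and without that dose. A reduction in the Lgl3SA line clearly exceeding that in the control line would support an effect of Lgl3SA.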